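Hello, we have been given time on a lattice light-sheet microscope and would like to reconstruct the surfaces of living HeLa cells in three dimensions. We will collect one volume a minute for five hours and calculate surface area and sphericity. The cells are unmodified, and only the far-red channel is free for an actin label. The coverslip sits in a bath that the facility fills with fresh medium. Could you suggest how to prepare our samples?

A surface reconstructed from an actin stain includes any bulges the stain itself causes. SiR-actin stabilises filaments and can produce blebs and aggregates in HeLa cells at only 100 nM over six hours, or blebs within an hour alongside verapamil, which would inflate your surface areas. Choose the more weakly binding SiR-XActin instead. Incubate with 0.5–1 µM for two hours without verapamil, skip rinsing, and fill the bath with the same concentration, since it washes out quickly. Independent evidence is lacking, so compare blebbing against solvent-only cells in a seven-hour transmitted-light pilot.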